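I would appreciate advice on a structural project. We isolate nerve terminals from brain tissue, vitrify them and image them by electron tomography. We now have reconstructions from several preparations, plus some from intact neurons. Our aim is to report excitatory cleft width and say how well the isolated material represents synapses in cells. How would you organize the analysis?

Begin by dividing the isolated terminals according to their postsynaptic membrane, examined in three dimensions: sealed compartment, open patch or indeterminate. Give each category its own mean. Open patches can leave the cleft almost a third wider than in cells while the postsynaptic density appears untouched, so a single average would partly reflect your mixture.

Sealed terminals should lie near the intact width and provide a built-in control. Because the evidence is narrow and protocols differ, verify that match with your neurons, and confirm the open-versus-sealed difference preparation by preparation.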